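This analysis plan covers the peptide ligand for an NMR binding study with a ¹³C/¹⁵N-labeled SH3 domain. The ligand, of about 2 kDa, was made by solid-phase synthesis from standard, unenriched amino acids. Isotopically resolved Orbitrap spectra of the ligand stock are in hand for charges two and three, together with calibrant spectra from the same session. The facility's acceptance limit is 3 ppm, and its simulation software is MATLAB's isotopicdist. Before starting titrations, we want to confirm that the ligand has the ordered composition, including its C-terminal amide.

Most analysts would begin by overlaying a default isotopicdist pattern, and that is the right choice here. The function can misplace peaks by several ppm or more when its abundances are changed to nearly complete ¹³C and ¹⁵N labeling, and such samples call for a direct centroid calculator. In this study only the binding partner carries labels. The measured ligand has natural abundances, so we will follow the usual procedure.

1. We will confirm that the calibrant peaks fall within the facility's 3 ppm limit, and recalibrate if they do not.

2. We will derive the neutral ligand's elemental formula from the synthesis order, including the terminal amide, and calculate its monoisotopic mass.

3. We will run isotopicdist on that formula with its default abundances, choosing a peak width similar to the measured one.

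4. We will convert each simulated mass M to m/z = (M + 1.007276z)/z for z = 2 and z = 3. Observed isotope spacings of about 0.50 and 0.33 will confirm these charges.

5. We will average scans with stable signal, set the highest peak of each pattern to 100, and overlay the patterns.

6. For the monoisotopic peak and each strong isotope peak, we will calculate the error in ppm as 10⁶ × (observed − calculated)/calculated.

7. We will also simulate the free acid, which is 0.984 Da heavier than the amide. An envelope displaced by that amount would suggest the wrong terminus or deamidation. An unexpectedly tall second peak would prompt a chromatographic check for a mixture.

8. We will accept the stock if both charge states match the amide within 3 ppm and the relative intensities follow the simulation. Otherwise, we will examine adducts, residual protecting groups and missing residues.

The report will contain the overlays and mass errors, and will note that intact mass supports the composition without establishing residue order.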